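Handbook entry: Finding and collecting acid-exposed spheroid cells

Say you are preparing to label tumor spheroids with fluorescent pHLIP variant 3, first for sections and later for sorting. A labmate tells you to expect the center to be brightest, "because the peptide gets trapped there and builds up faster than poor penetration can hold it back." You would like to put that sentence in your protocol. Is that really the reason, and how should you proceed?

That explanation is possible, but it has not been shown. What is known is that large, minimally necrotic HCT116 spheroids have a moderate rim in the outer 50 µm, a dip at 50-100 µm, and a much brighter core. Core labeling requires the pH-responsive peptide, while rim labeling is nonspecific. Put that description in your protocol, and use step 5 to see whether other lines or conditions behave alike.

1. Seed 750 HCT116 cells per well in ultra-low attachment 96-well plates, in DMEM with 10% fetal bovine serum, and spin for 5 minutes at 600 rpm. Use them at 4-7 days, when they are large but have little necrosis to interfere with labeling.
2. For imaging, start with 24 hours in 2 µM Alexa 568 pHLIP variant 3. Give separate spheroids a matching dose of Alexa 594 K-pHLIP. This non-inserting control is essential, since counting every labeled cell would wrongly include the rim.
3. Add a fixable dead-cell stain to identify necrosis. Wash twice in PBS, fix in 4% paraformaldehyde, embed in OCT, and cut 5 µm equatorial cryosections so that the core is included.
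4. Image at constant gain and exposure to keep sections comparable, and plot intensity against depth. Call a region acidic only if pHLIP labels it and the control does not.
5. Inspect the core before sorting. Proceed if it is viable and labeled only by pHLIP. Use younger spheroids if signal follows dead cells, measure pH independently if both peptides label it, and vary size and incubation time if it is dim.
6. For sorting, incubate intact spheroids with both peptides together, each at 2 µM for 24 hours. Dissociate with Accutase and compensate, because the dyes overlap spectrally.
7. Collect pHLIP-positive, K-pHLIP-negative cells as the acid-exposed fraction, with pHLIP-negative cells as the non-acid comparison.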